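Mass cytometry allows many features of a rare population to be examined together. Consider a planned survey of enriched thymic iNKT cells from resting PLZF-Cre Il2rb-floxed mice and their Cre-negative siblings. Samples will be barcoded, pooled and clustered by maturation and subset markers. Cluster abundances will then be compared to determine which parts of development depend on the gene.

Reserve a channel for CD122 and read it separately at stages 0 to 3. Using untransformed intensities and a background control, calculate (conditional − background) / (same-stage sibling − background). Abundances alone would suggest that the gene is unnecessary, since this cross preserves iNKT numbers, stages and subsets despite the marked depletion in germline mutants. Its deletion is late and incomplete, however, and some receptor survives even on deleted cells. Present the protein ratio beside each stage's abundance, and describe unchanged populations as tolerating that degree of loss.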